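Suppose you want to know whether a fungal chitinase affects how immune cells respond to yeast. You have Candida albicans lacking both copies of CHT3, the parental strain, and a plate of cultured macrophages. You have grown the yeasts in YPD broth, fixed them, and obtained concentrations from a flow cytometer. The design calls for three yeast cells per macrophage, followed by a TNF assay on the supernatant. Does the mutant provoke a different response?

Most people would calculate the dose straight from those concentrations. But a cytometer counts particles, and in YPD broth this mutant grows as attached groups, at either 30°C or 37°C. If a particle averages three cells, your intended three yeasts per macrophage becomes nine. Any TNF difference could then reflect dose or particle size. Sonication is no dependable rescue, because the cells are joined at their septa.

Instead, use conditions in which they come apart as they grow. Put both strains on Winge agar, made with 0.3% yeast extract, 0.2% glucose and 2% agar. After 24 hours at 30°C, restreak and allow 14 more hours at that temperature. Wash the cells off into PBS, without any broth passage.

The evidence here is slim, so look for yourself. Divide cell bodies by particles over a few hundred particles. When the mutant matches its parent, with mainly singles and budding pairs, you can fix, count and dose. State the medium and growth phase alongside your TNF result, because growth conditions can also alter the wall that macrophages encounter.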